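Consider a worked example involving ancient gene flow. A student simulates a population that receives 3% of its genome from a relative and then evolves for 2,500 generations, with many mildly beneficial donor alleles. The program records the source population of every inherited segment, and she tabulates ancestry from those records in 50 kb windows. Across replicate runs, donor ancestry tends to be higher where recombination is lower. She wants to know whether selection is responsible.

When ancient tracts must be inferred from sequence, this pattern deserves suspicion. Callers find the longer tracts of low-recombination regions more easily, so the fine-scale sign can change with the software or its threshold. Here, ancestry comes directly from the simulator's records. Nothing goes undetected, and comparing callers would add nothing.

The ordinary analysis is sufficient. Calculate the windowed correlation in each run, then report its mean with a confidence interval across runs. Drift alone has no preferred sign, so an interval wholly below zero can be attributed to selection.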